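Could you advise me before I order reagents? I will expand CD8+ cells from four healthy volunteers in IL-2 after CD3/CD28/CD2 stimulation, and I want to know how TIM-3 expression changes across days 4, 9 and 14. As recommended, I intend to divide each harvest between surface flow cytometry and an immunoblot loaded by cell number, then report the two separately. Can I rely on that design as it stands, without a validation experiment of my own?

Yes. Your cells are the kind for which this design is meant, and the pairing supplies its own check. Expect surface TIM-3 to decline while total protein per actin rises markedly. Late effectors hold a greater fraction internally, which flow on intact cells misses.

What you must read from your own samples is the total per cell, since a rise per actin does not guarantee it.

1. At every harvest, count and divide each volunteer's cells.
2. Stain one portion with PE-conjugated F38-2E2, 5 µL per test, for 30 minutes on ice. Record forward scatter as a guide to size.
3. Blot equal cell numbers from the other portion with D5D5R. Divide the band intensity by cells loaded and, separately, by β-actin.
4. Compare trends within each volunteer. A falling surface signal with a steady or rising total per cell means the stain is not tracking expression, so look for the internal pool by confocal microscopy. Matching trends mean the stain gives the right direction. A rise seen only per actin comes from normalization.

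Order both antibodies and start the full time course.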